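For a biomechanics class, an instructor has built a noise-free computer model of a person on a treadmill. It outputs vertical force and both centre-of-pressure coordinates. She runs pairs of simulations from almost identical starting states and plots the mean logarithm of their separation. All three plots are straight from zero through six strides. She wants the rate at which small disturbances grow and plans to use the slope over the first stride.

A small separation growing exponentially obeys d(t) = d(0)exp(λt), so its mean logarithm follows y(t) = y(0) + λt until growth saturates. A shared fitting window misleads when it catches different phases of different curves. That happens in measured walking, where vertical force bends within a stride and centre of pressure much later.

Here every curve stays straight far beyond the proposed window, so any interval within that stretch gives the same slope. She should regress y on t from zero to one stride, as planned, and report λ per stride.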